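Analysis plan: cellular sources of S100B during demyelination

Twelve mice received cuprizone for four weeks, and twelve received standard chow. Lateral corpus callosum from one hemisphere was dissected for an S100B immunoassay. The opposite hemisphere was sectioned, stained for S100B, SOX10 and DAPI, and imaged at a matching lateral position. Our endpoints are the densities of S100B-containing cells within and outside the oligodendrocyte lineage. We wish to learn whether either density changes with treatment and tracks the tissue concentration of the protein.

Marker choice would need revisiting if S100B were standing in for all astrocytes, because in this part of the tract about a third of them may go unlabeled. Here the endpoints are defined by S100B itself. An astrocyte without the protein lies outside the population of interest, so leaving it uncounted is correct. We will use the standard S100B count.

Nuclei will be segmented in three dimensions from DAPI and scored for S100B using a threshold fixed before unblinding. Positive cells will be divided by SOX10 status, and each total will be divided by the imaged volume. A blinded observer will count a subset of stacks from both diets to verify the automated calls.

Each mouse will contribute one value per endpoint. We will estimate the difference between diets with a confidence interval and relate each density to the immunoassay value, accounting for diet. The populations will be reported as S100B-positive, SOX10-negative cells and S100B-positive oligodendroglia. No additional astrocyte stain is needed for these questions.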